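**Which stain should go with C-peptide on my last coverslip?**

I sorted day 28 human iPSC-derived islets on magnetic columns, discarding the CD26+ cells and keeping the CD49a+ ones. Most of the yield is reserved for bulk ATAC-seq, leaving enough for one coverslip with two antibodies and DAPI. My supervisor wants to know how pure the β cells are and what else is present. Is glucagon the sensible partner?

**Best answer**

Use somatostatin. Although δ cells are often expected to wash through, they can stay with the β cells and reach something like one cell in six. Glucagon would leave them unidentified, and you could mistake their open chromatin for that of β cells.

Plate at low density and score several hundred nuclei. The share positive only for C-peptide estimates β purity, while the share positive only for somatostatin measures δ carryover. Keep double-positive cells separate. Results differ from lab to lab, so let your own count decide how you describe the sample.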